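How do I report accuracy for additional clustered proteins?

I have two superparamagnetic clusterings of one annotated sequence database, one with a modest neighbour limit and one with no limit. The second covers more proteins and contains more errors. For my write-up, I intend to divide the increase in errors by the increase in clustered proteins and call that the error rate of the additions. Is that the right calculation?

That ratio could make largely correct additions look terrible. It charges them for errors among previously clustered proteins, which also gained edges and may account for most of the increase. It overlooks dropouts too.

The split is not well established across datasets, so score gained, shared and lost proteins separately, and report the gained group's own error rate.

If shared proteins worsened, increase the limit gradually. At each stage, freeze clusters that melt without splitting, then pass only one central representative per cluster, plus unassigned proteins, to the next.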